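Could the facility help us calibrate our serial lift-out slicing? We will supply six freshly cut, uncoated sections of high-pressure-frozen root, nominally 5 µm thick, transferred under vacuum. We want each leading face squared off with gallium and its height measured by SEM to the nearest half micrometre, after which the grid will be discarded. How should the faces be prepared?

Frost would ordinarily be our first concern, but vacuum transfer takes care of it. Your job does involve cutting in through an unprotected surface, whose irregularities probably transfer to the cut as grooves. In lamella preparation, platinum laid on such a face can develop gaps and cause streaks during thinning. That is the reason for capping the top, polishing and then coating the face, although labs report mixed results and anyone making lamellae should check it locally.

That damage requires a coat to inherit the grooves and a lamella to be thinned behind it. Your sections are discarded after measurement, and fine grooves won't matter at your tolerance.

We will therefore polish them as supplied, with no cap, using a cleaning cross-section at 30 kV and 1 nA. Then we'll measure from top edge to bottom edge, correcting for viewing angle.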